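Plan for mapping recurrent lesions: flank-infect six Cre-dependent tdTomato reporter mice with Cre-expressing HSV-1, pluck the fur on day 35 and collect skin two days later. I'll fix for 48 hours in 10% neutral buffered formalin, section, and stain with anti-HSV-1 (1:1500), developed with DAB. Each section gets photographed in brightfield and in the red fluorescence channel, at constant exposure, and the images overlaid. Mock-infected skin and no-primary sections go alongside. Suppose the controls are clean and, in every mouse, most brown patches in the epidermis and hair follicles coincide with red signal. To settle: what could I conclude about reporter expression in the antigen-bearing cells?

The red channel records anything emitting at those wavelengths, so consider what you would see if these cells contained no tdTomato. Could DAB itself glow? Mock skin and no-primary sections both lack the deposit, so their cleanliness doesn't exclude this. However, oxidised DAB is a broad absorber with little fluorescence under ordinary imaging conditions. It would have to rival a very bright fluorescent protein to create your overlap, whereas it usually dims fluorescence beneath it. Heavily stained patches are more likely to look falsely negative.

Hair shafts, keratin and damaged tissue can also autofluoresce, particularly after formalin. Mock skin at the same exposure covers the normal structures, though not lesion debris. Debris could explain occasional red crusts, but is unlikely to produce cell-shaped signal in both epidermis and follicles in every mouse. Your no-primary sections help here: where adjacent to a brown patch, they should retain the red cells without any DAB.

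Finally, recombination is permanent, so some red cells could descend from survivors of the original infection. That limits dating the label, but those cells would still be expressing the reporter.

You could reasonably conclude that most antigen-bearing patches in the epidermis and follicles express tdTomato, consistent with viral Cre activating the reporter there. Keep the claim at patch level unless you resolve individual cells. Brown patches without red may reflect DAB masking or infection too recent for reporter accumulation, and red alone does not establish current infection.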